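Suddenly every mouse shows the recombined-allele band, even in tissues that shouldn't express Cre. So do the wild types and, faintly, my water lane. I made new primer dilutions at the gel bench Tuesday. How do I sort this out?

This is almost certainly carryover of old PCR product, most likely into the primer dilutions you made at the gel bench. True wild types have no loxP sites to recombine and water has no template, so biology can't explain those lanes. Set aside all results since Tuesday, and hold off culling or pairing mice based on them.

Throw out those dilutions, along with the water and any open mix used with them. Wipe down a separate setup area and its racks with fresh 10% bleach, leave it for ten minutes, then rinse with water. Ethanol won't destroy DNA. Make new dilutions there with unopened water, filter tips and pipettes that have never handled PCR product. If the stock tubes were opened at the gel bench or sampled with its pipettes, reorder them now, as primers cost less than another lost week.

Next, run a small test with three water blanks, a freshly extracted wild type, one of the wild-type preps that showed the band, and a known recombined sample, added last. Use your usual cycle number. If only the positive control gives the band, you've fixed it. If the old wild-type prep is still positive while the fresh one and the blanks are clean, the DNA preps are contaminated too, which is possible given that your water lane was fainter. In that case, re-extract from fresh tissue with new lysis reagents and clean tools, including a blank extraction.

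If the blanks stay positive, replace the primer stocks and polymerase mix and set up in another room. As a last resort, design primers that bind outside the old amplicon, so the contaminant can't be copied.

Once the controls are clean, retest the tissues that shouldn't express Cre. A band that persists in floxed mice suggests germline or ectopic recombination, and finding it in Cre-negative offspring points to the germline. From then on, keep primers in small aliquots and never bring anything back from the gel bench.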